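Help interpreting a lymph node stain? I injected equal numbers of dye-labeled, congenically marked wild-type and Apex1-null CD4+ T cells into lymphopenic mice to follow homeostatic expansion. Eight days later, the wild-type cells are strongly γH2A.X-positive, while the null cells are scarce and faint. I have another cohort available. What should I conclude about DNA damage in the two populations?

Best answer: That is the order I would expect, and the faint cells may well hold more lesions. In expanding T cells, γH2A.X largely follows ongoing replication and repair signaling, so healthy cells light up. Apex1 nicks DNA at abasic sites. When it is missing, those sites build up in an unbroken backbone, plausibly removing a source of signal. The cells also divide poorly and die more often.

Express null intensity as a fraction of wild-type intensity for every recipient, and run naive cells to establish the baseline. Compare again among cells with equal divisions and DNA content. If the difference vanishes, cycling probably explains it. If it remains, weaker repair signaling becomes more likely.

Above all, use your next cohort to count the lesions. Around day five, sort by genotype and division, run an aldehyde-reactive probe assay, and stain for cleaved caspase-3 and annexin V. Conclude that repair failed if abasic sites and apoptosis are both elevated.

The supporting evidence is modest and not every lab sees this, so let that cohort confirm it.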